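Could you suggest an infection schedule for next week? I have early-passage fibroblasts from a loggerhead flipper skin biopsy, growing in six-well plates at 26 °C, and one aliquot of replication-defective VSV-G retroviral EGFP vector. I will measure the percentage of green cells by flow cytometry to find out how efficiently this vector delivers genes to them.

Do the infection at 37 °C, even though you grow the cells at 26 °C. Delivery to loggerhead skin fibroblasts is poor at their growth temperature, so staying there could make your aliquot look useless. With warming, expect something like a third to turn green.

Add the vector on Monday evening at biosafety level 2, and incubate at 37 °C for 12–20 hours. Include vector-free wells, both warmed and unwarmed, to follow recovery. On Tuesday, change the medium and move the cells back to 26 °C until cytometry.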